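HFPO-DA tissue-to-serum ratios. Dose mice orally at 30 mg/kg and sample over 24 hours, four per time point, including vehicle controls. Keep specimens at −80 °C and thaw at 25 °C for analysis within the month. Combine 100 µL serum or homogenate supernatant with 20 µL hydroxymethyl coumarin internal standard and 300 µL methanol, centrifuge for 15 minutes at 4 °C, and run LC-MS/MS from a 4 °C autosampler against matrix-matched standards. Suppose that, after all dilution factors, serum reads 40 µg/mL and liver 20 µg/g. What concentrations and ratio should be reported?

Your ratio would mislead only if HFPO-DA were lost or measured differently in the two matrices, so I would consider stability first. It can degrade in aprotic solvents such as DMSO, acetone and acetonitrile, but you are using aqueous samples and methanol, where it is stable. It also resists metabolism and is an involatile anion at physiological pH. A month at −80 °C, a thaw at 25 °C and time in a chilled autosampler should cost you very little.

Hydroxymethyl coumarin is chemically unlike the analyte, so it will not track recovery or ion suppression as closely as a labelled standard would. However, your matrix-matched curves account for the average difference between serum and liver, and methanol releases protein-bound compound well. Some could remain in the initial homogenate pellet, which standards spiked into supernatant would miss. You would need to lose half there for the true ratio to be 1, which is unlikely for such a water-soluble compound in a diluted homogenate.

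Residual blood contributes to the liver reading too, but roughly 0.05 mL of serum per gram would supply only 2 µg/g of your 20.

Report serum at 40 µg/mL and liver at 20 µg/g wet weight, giving a liver-to-serum ratio of 0.5 mL/g, or about 0.5 assuming a tissue density of 1 g/mL. No further correction is needed. State the sampling time and whether the liver was perfused, since this is a ratio of total concentrations at that time.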